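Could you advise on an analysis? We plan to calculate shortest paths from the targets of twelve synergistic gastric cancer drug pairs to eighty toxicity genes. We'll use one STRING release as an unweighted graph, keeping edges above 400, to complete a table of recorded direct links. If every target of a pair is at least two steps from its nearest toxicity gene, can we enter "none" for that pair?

Distances from target lists of different sizes always make me pause, because a summary score can reward size or connectedness and be mistaken for something else. Synergistic anticancer pairs without warnings tend to lie closer than antagonistic, flagged pairs to both toxicity and disease genes, possibly for that reason.

The trouble arises when distance stands in for another property, such as risk. You are using it for exactly what graph theory defines it to measure. In an unweighted graph, zero steps means that the target is itself on the list, one means a direct edge, and two or more means neither. This holds however many targets a pair has, and however central they are.

So yes. Run an ordinary breadth-first search, take each pair's minimum distance, and enter "none" wherever it is at least two, giving the release and edge threshold in the caption.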